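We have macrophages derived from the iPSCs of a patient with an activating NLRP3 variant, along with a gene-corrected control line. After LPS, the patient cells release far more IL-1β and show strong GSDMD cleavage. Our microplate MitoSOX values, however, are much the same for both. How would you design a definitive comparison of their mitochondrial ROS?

Whole-well fluorescence is approximately the number of cells remaining times the brightness of each. Strong GSDMD cleavage suggests that your patient cells are rupturing, and if half disappear, a doubling in the rest looks like no change. Reading earlier could miss the response, while selecting dye-excluding cells would discard those with open pores. Glycine helps because it suppresses rupture and leaves those pores active.

Give each line four conditions: untreated, LPS alone, glycine alone, and LPS plus glycine. Use 5 mM glycine from one hour before LPS, maintaining it through every medium change, including staining, washing and reading. Six hours is a reasonable first endpoint.

Next comes the decisive check. Collect supernatants before staining and measure lactate dehydrogenase (LDH) against fully lysed wells. Calculate percent release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Glycine should bring patient cells down to about the corrected line's level. Otherwise, shorten or weaken the stimulation. The approach rests on limited mouse evidence, so establish this in your own cells. Small viability dyes cross the pores and cannot demonstrate protection.

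Stain with 2 µM MitoSOX at 37°C for 30 minutes, rinse gently, and measure at 510/580 nm in imaging buffer. After blank subtraction, express each value relative to unstimulated cells of the same line and glycine condition. Across independent differentiations, use the two-way ANOVA interaction to ask whether glycine changes the genotype difference.

Confirm that cell numbers match, that glycine alone leaves fluorescence unchanged, and that 20 µM MitoTEMPO, given an hour before LPS, reduces the response. Also inspect wells for nuclear staining, because protected cells may be leaky and their mitochondria depolarized.

A patient excess appearing under glycine supports extra ROS previously obscured by lysis, although it does not prove direct mitochondrial attack by GSDMD. Equality with matched LDH argues against a large difference at that endpoint. Losses through apoptosis or detachment remain uncorrected.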